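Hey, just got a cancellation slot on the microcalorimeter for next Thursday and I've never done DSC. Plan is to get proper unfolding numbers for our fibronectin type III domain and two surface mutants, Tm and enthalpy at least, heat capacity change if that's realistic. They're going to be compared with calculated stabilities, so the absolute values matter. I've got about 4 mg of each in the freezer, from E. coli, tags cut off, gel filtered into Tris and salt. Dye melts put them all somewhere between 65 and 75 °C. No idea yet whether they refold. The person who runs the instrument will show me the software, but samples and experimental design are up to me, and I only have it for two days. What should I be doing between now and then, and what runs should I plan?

Test refolding now, because equilibrium analysis depends on it. Heat a little of each protein just past its transition, cool, spin, and compare soluble recovery and melts with unheated material.

Check for stray metal too, since it can cling to surface residues through purification and may inflate Tm. Dye melt each protein untreated, treated with buffer-equilibrated Chelex (50 mg/mL, one hour), and with 1 mM EDTA, at matched pH. If both clearly lower Tm, use Chelex on your stocks and dialysis buffer, and report that.

Replace the Tris, whose pH drifts on heating. Dialyse all three together into 20 mM sodium phosphate, 150 mM NaCl, pH 7, saving the dialysate as your reference. Aim for 1 mg/mL, but ask about fill volume, as 4 mg could give you eight loads or only two. On the day, spin, degas and measure A280 carefully, since concentration errors go straight into the enthalpy.

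On day one, run buffer against buffer until scans overlay, then each protein from 20 to 100 °C at 1 °C per minute, with a rescan. Allow about two hours per scan and queue overnight if possible. On day two, run fresh duplicates and wild type at another scan rate.

If rescans recover under about 80% of the area, try stopping just past the peak. Persistent irreversibility or a rate-dependent Tm means reporting apparent values.

Heat capacity change from single-scan baselines is unreliable. If time and protein allow, take the slope of enthalpy against Tm for wild type at three or four acidic pH values, chosen beforehand by dye melt. Otherwise, estimate it from chain length and compare stabilities near Tm.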